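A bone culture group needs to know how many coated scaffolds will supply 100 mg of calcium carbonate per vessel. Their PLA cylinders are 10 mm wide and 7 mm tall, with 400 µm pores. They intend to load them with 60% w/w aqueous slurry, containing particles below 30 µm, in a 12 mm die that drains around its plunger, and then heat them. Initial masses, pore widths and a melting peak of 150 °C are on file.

The count depends on mineral retained per scaffold, which depends on how much slurry gets inside.

The advancing plunger drives both slurry into the pores and water out of the die. The time available for drainage is t = stroke/speed. A 5 mm stroke allows 150 seconds at 2 mm/min, but two seconds at 150 mm/min. Concentrated slurry stiffens sharply as it loses water, so slow pressing probably packs it outside the scaffold. That packed powder still carries load. Hence ordinary testing speeds of 1–5 mm/min reach the target force yet leave scarce coating, despite the wide pores. Filling has to outrun drainage, which leads to this procedure.

1. Compress a spare and select a force below yield. Pressure is force divided by bore area, so 1200 N here would give about 10 MPa.
2. Add about 1 mL of slurry. Press under displacement control at 100–200 mm/min right up to the chosen force, and stop. Check overshoot on a spare, reducing the trigger before reducing speed.
3. Keep the surrounding powder to support the struts, and heat at 155 °C for 45 minutes. Longer heating narrows the pores further.
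4. Cool, sonicate in water for 30 minutes, and dry, so that only attached mineral is weighed.
5. Calculate gain = final mass − initial mass, coating fraction = gain/final mass, and thickness = pore width reduction/2. Expect roughly 6–8% and 10–30 µm.
6. Section a sample to confirm interior coating, and threshold electron micrographs, expecting around 60% coverage. If it is sparse, examine speed first.
7. Divide 100 mg by the mean gain in milligrams and round up to get the count.

The drainage explanation is a hypothesis, and the penalty for slow pressing is unquantified. Before fixing the count, confirm that gain has plateaued in your die by changing speed alone. Sealed moulds and dilute slurries may behave differently.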